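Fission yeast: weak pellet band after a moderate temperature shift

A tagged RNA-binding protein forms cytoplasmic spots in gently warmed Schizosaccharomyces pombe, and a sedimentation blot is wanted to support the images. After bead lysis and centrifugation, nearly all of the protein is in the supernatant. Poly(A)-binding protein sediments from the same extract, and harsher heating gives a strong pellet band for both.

The spots may be releasing the protein during extraction, which a sedimenting marker cannot exclude. Do not score it as unrecruited.

Stabilize the cells directly after warming with 1% formaldehyde for an hour on ice, followed by 0.1 M glycine. Wash, fractionate beside unfixed cells, and reverse crosslinks in sample buffer (95°C, 20 minutes). Require a higher pellet-to-supernatant ratio than in fixed unwarmed cells.

These conditions come from limited budding yeast work. If a cytosolic enzyme also sediments, fix less and check for unbroken cells.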